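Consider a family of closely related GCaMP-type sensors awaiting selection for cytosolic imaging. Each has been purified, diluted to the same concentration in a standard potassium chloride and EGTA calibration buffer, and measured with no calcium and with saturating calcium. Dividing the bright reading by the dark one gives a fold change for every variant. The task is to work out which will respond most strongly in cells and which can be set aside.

Magnesium binds calmodulin and, at millimolar levels, can increase a sensor's dark reading severalfold without altering its bright reading. Standard calibration buffers omit it, but cytosol holds about 0.5–1 mM free Mg²⁺.

Let B be the calcium-free fluorescence and S the saturated fluorescence without magnesium. The measured fold change is R₀ = S/B. If magnesium multiplies B by M and leaves S alone, the relevant fold change becomes

R = S/(MB) = R₀/M.

For two variants, a and b, it follows that

R(a)/R(b) = [R₀(a)/R₀(b)] × [M(b)/M(a)].

Ranking by the original readings assumes that the last factor is one. Yet a lone mutation can shift M severalfold, so that factor can overwhelm a modest measured difference in either direction. The original data contain no information about it.

Hence M must be measured before any variant is rejected. Record both calcium endpoints with and without 1 mM free Mg²⁺, matching protein concentration and cytosolic pH and accounting for chelation. Confirm that S is unchanged, rank by R with magnesium, and test the order across 0.5–2 mM.

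Now include resting calcium c, which activates a fraction θ = cⁿ/(Kdⁿ + cⁿ). Because the ions compete, Kd, the Hill coefficient n and any kinetics must also be determined in magnesium. Resting fluorescence is MB[1 + (R − 1)θ] and the maximum is MBR, giving

maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1.

Absolute brightness has cancelled from this expression, so compare S separately. Cells may deliver half of R − 1 or less, making relative predictions the safer ones.

The premise has been examined in few sensors, needs testing in each new one, and should not be extended to unrelated binding domains. Finish by comparing candidates in the intended cells with ionomycin and a natural stimulus, inspecting the traces for plateaus or non-exponential decays that suggest saturation.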